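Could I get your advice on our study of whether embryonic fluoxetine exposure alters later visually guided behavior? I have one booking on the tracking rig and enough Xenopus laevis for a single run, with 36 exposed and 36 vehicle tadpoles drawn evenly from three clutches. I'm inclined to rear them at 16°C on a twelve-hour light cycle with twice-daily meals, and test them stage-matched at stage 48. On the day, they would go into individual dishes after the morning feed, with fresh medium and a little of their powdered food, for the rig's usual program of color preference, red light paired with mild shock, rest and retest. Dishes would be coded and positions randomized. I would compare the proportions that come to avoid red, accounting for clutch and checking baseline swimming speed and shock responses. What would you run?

With only one booking, the costliest outcome would be vehicle tadpoles that fail to learn, leaving nothing for fluoxetine to alter. I see little in your plan to invite that. Stage 48 animals are feeding and visually capable, 16°C is a tolerable if slow rearing temperature, and the morning feed plus food in the dish should keep hunger from competing with the task. The powder could cloud the water or confuse tracking, but that seems unlikely with a small amount, and both groups receive it.

More troubling would be something that accompanies exposure and passes for a learning effect. Fluoxetine could delay development, but stage matching deals with that, and any small remaining age gap should matter less than unequal maturity. It could make tadpoles sluggish or less responsive to shock, so that they receive a different lesson, but your speed and shock checks address both. It might shift their initial liking for red, which the preference phase will show. An appetite difference is conceivable, though feeding beforehand should limit its influence, and withholding food would probably magnify it. Solvent, parentage, rig position and observer expectations are already covered by your vehicle group, balanced clutches, randomization and coding.

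The remaining limit is precision. With 36 per group, you have a good chance of detecting a difference of roughly 30 to 35 percentage points in the proportion avoiding red, so a null result would leave smaller effects open. Dividing the animals among extra conditions would only weaken that comparison. A deficit could also reflect either vision or learning, but both fall within your question about visually guided behavior.

I would run it exactly as you describe, including the food in the dishes.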